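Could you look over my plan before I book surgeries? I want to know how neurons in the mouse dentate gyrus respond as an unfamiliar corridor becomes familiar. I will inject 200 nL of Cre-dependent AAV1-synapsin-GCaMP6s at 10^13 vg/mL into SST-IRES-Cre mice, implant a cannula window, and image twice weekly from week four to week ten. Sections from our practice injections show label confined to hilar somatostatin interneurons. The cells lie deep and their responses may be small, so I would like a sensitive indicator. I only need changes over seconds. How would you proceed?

Go ahead with GCaMP6s. Slow indicators become a seizure hazard in the dentate when they are strongly expressed in granule cells, which gate excitation entering the hippocampus. In that case I would favor GCaMP6f and weekly EEG in a pilot. Your label is confined to somatostatin interneurons, so the granule cell expression behind that problem is absent. You can choose on signal quality, and deep cells with small, slow responses suit GCaMP6s.

1. Inject as planned, delivering the virus slowly and leaving the pipette in place for several minutes to limit backflow. Keep the lot and dose that gave your present labeling pattern.
2. Implant the window and allow recovery. Habituate the mice to head fixation and a first corridor, so that handling stress does not dominate the novelty response.
3. At week four, choose fields with clear cell bodies and save reference images. Use the lowest laser power that gives good traces, and exclude cells with brightly filled nuclei, as you would in any chronic experiment.
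4. Interleave blocks in the familiar and new corridors at each session. The familiar blocks give you a same-day reference for changes in expression or window clarity. Log position, speed and licking alongside the frames.
5. Correct motion, outline the cells, subtract neuropil, and calculate ΔF/F = (F − F0)/F0. Take care in choosing F0, because these interneurons can be active much of the time. Match cells across days using the reference images.
6. Compare the corridors at matched running speeds, since locomotion strongly modulates many interneurons. Test whether the difference shrinks across sessions, using a mixed model with cells nested within mice.
7. Finish with routine histology to document window placement and the identity of the labeled cells.

This design gives you no reason to sacrifice sensitivity or add a dedicated EEG cohort.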